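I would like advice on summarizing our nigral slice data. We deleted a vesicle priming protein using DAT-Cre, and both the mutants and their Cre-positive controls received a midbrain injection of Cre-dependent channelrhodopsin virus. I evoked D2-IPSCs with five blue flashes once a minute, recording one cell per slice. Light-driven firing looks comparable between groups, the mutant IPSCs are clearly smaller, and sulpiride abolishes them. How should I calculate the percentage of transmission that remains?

Most people would divide the mean mutant amplitude by the mean control amplitude, and for your recordings that is correct.

That ratio becomes misleading when an electrode evokes the response. Current passed through the tissue also fires norepinephrine axons, whose transmitter reaches D2 receptors and is untouched by a deletion in dopamine neurons. One then has to suppress that input with UK14,304 before comparing genotypes. Your flashes, however, excite only cells carrying the opsin, which DAT-Cre and the local injection restrict to dopamine neurons. The norepinephrine axons are not being driven, so you need no additional drug step.

Take the mean of three stable peaks for each cell, combine cells within each mouse, and then average the mice. Calculate 100 × mutant mean / control mean, and resample mice to obtain a bootstrap confidence interval. To check that the cells respond equally well to transmitter, compare their currents in 1 and 10 µM dopamine, divided by capacitance. Describe your percentage as remaining D2 transmission, since current need not be proportional to the amount released.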